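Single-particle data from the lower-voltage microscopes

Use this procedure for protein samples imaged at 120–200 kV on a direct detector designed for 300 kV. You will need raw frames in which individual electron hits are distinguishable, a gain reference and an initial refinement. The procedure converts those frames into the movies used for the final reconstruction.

1. Threshold the gain-corrected frames and label connected pixels, so that each patch represents one electron.
2. Choose a size boundary, starting at five pixels. This value is not established across detectors, so build maps from each patch size with matched counts, particles and alignments, and see where half-map correlation falls steeply.
3. Assign patches below the boundary to their sub-pixel centroids, which locate them well.
4. **Give every pixel of each remaining patch 1/N of a count, where N is its area in pixels.** This is the essential step. Dim charge, attributed to backscattering, makes a large patch's centroid a worse position than its brightest pixel. Equal sharing outperforms either point by softening the noise from misplaced electrons.
5. Compare against all-centroid counting with alignments held constant, to isolate the effect. Use the signal-to-noise ratio 2FSC/(1 − FSC), where FSC is the half-map Fourier shell correlation. Expect more benefit at 120 kV than at 200 kV.
6. Restart processing at motion correction, because alignment also benefits.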